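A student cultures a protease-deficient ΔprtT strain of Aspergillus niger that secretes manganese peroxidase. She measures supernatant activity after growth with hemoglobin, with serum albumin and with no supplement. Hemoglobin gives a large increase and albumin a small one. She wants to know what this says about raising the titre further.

Test 5 g/L soy protein and 7.5 g/L skim milk before pursuing heme.

1. Why is albumin an insufficient control? It recovers little of hemoglobin's gain, which can falsely suggest heme limitation. Heme-free soy or milk can recover all of it, even without prtT.

2. How should she judge them? She should calculate (supplemented − unsupplemented)/(hemoglobin − unsupplemented) at matched times and protein doses. About one or more means added heme is unnecessary.

3. When should she pursue heme? She should do so only if fresh hemin helps, alone or with protein. It may do nothing, but findings vary, so she must check.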